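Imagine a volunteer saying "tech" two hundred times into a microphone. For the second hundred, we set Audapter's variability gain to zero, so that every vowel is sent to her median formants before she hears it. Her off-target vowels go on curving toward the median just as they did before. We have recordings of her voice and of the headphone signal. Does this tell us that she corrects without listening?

It doesn't yet. Live formant estimation and filtering add errors, so zero gain can leave something like half her natural deviation, though your system may differ. Track both recordings independently offline. In matching windows, divide the mean heard distance from her baseline median by the mean produced distance. Choose your gain and word your conclusion from that ratio. Until you show that heard deviation was negligible from early in the vowel, treat the clamp as a partial reduction. She may be correcting with what is left.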